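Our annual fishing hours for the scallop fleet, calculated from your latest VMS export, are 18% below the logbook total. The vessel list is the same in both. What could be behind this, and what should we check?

Most likely the two measure fishing differently. Compare hours trip by trip, then check these in order:

1. A shortfall on most trips suggests definitions or speed limits. Logbook hours may include hauling, tipping and turning, so ask a few skippers. Check your speed band against a histogram, since scallop dredging is typically around 2 to 3 knots.
2. A shortfall on particular vessels or dates suggests missing positions. Compare received and expected pings, check any interval cap, and request a fresh export for incomplete periods.
3. A shortfall on inshore trips suggests harbour buffers are covering fishing grounds and need tightening.

Hourly pings resolve short tows poorly, so use plotter or observer records from a few trips as the referee. If the difference is definitional, report both totals, clearly labelled.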